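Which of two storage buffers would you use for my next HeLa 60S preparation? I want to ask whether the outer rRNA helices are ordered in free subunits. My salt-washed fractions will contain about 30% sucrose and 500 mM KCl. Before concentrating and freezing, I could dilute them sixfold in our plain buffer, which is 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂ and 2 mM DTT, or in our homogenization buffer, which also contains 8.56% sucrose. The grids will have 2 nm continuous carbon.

Take the homogenization buffer, which leaves about 12% sucrose. The plain one seems better for contrast, but frozen 60S prepared with little sucrose can aggregate and lose the very order you want to measure. Neither a carbon film nor a 2 Å core excludes that.

Concentrate to 2 µM on a 10 kDa filter and snap-freeze. On the day, dilute tenfold into sucrose-free grid buffer to reach 200 nM and 1.2% sucrose. That much still allows better than 2 Å. Avoid a last-minute cleanup, because we don't know at which stage the sugar is needed.

The evidence behind this advice is modest, and your conclusion hangs on peripheral density, so put part of the same pool through the plain buffer too. Look for aggregation on two grids per condition, then match particle counts and filter both maps to about 6 Å. Helices that reappear with more sucrose point to a preparation effect, while those faint in both remain unexplained. Describe a helix as mobile only if classification shows it intact in distinct functional positions.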